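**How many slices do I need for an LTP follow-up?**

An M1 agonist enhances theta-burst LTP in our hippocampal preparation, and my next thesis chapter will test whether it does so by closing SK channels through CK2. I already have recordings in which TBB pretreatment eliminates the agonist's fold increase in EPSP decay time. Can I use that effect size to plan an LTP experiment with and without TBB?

**Best answer**

I would hold off, because that effect may not reflect CK2 signaling to SK at all. TBB can drag out EPSPs before any agonist is added, even under SK blockade. Your fold change could be flat simply because its denominator has grown and the EPSP is near its ceiling. The cause may involve NMDA receptors, which would complicate LTP as well.

Settle the premise first:

1. Give slices at least an hour in vehicle, 10 μM TBB, 10 μM TMCB or 100 nM Go6976, which tests PKC.
2. Use gramicidin perforated-patch voltage clamp in 1 μM TTX and 10 μM XE-991.
3. Evoke tails with 100 ms steps from −50 to +10 mV, during baseline, agonist and then 100 nM apamin.
4. Compare (I_agonist − I_apamin)/(I_baseline − I_apamin) against vehicle, with confidence intervals.

Build the chapter around whichever inhibitor shifts this toward 1, remembering that somatic currents can miss spine regulation. Then size it from your LTP variability.

Not every lab sees the same thing, so try a 30-minute TBB wash-in after apamin and see whether your EPSPs lengthen.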